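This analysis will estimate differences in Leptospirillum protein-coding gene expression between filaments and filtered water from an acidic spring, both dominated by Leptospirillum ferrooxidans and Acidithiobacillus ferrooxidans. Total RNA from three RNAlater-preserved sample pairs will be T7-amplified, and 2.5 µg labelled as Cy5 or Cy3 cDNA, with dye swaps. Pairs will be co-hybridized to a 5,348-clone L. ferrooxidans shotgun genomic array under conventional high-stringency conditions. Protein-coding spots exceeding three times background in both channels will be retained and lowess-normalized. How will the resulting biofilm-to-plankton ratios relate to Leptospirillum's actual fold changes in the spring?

With so much Acidithiobacillus RNA present, it is fair to ask whether it could contribute to your Leptospirillum spots. Substantial cross-hybridization at high stringency generally needs roughly 75 to 85% identity over an extended stretch. These organisms belong to different phyla, and most of their protein-coding sequences should fall well below that. Ribosomal RNA is the main exception, and your spot selection removes it, provided the retained clones carry no adjoining rRNA sequence. A few conserved or horizontally transferred genes deserve a sequence check, but should not drive the overall pattern.

Handling could also introduce a difference. Filtration exposes planktonic cells to changing conditions, while RNAlater must penetrate the filaments and can precipitate material from acidic, metal-rich water. With prompt filtration, drained samples and excess preservative, these are more likely to affect yield than to reshape the expression profile. Stress transcripts would be the first suspects if filtration were slow.

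The remaining concern is distortion during measurement. T7 amplification, primed appropriately for bacterial RNA, favours some sequences, but each sequence is compared with itself, so most of that bias cancels. Dye swaps address differences in Cy3 and Cy5 incorporation and stability. Lowess removes the overall offset caused by different proportions of Leptospirillum RNA, along with any real genome-wide shift in transcription.

Your ratios should therefore track the direction and approximate size of Leptospirillum's real expression differences, relative to its typical gene, with large changes somewhat compressed. They are not absolute changes per cell. A shotgun clone spanning several genes will blend their signals, and requiring signal in both channels will omit some genes that switch fully on or off. Within those ordinary limits, you can read the retained ratios as Leptospirillum biofilm-to-plankton fold changes.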